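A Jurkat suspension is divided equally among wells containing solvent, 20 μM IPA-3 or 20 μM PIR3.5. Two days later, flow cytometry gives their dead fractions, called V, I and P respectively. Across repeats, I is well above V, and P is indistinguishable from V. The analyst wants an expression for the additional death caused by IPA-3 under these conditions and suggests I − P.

Subtracting blindly would understate IPA-3's effect in a line where PIR3.5 is itself toxic, as can happen severely in HL-60. To see why, write I = V + A and P = V + B, where A and B are the extra deaths each compound causes. Then I − P = A − B, which equals A only when B is zero. Here P matches V in the same cells, so that condition holds. Use I − P as proposed. It measures the added killing, while PAK's responsibility requires independent evidence.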